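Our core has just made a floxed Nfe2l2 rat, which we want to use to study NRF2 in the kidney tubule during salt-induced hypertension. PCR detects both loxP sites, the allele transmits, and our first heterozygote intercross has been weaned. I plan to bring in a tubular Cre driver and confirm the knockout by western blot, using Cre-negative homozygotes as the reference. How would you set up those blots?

Start with the litters you have, and include true wild types. An insertion can silence a gene unaided, which a comparison between two floxed groups cannot establish. The mouse Atf4 allele MGI:4360510 is a reported case, on limited evidence: its cassette disrupts the first splice donor, so homozygotes are deficient without Cre. Most alleles are fine, but yours is untested.

Sequence across both insertions and inspect nearby splice sites. Check that about a quarter of weanlings are homozygous, and follow their health.

NRF2 is scarce at rest, so treat primary tubule cells from wild-type and homozygous littermates with sulforaphane. Subtract blot background, correct for loading, and divide induced homozygote signal by induced wild-type signal. Check Nqo1 induction too, and use RT-PCR if splicing looks doubtful. Blank wild-type lanes mean the assay needs work.

If the ratio is about one, within wild-type variation, and the rats are normal, add Cre and confirm protein loss. A partial value calls for wild-type controls throughout. A value around zero means you have a whole-body knockout, which cannot isolate the tubule's role.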